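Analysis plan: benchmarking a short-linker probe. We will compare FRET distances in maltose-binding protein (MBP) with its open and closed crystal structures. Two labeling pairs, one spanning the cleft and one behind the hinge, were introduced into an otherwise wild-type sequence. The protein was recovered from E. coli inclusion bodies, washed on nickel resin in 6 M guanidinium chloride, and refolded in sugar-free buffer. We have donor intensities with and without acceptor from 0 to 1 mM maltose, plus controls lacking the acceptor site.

State assignment. Plain buffer can fail to give open MBP when the protein is purified folded from mammalian cells, where it appears to retain a host ligand through washing. That situation calls for the weakened W340A pocket and about 10 mM maltose. Our protein came from bacteria and was washed while unfolded, with no pocket to hold a ligand. We will therefore keep the wild-type pocket and treat the buffer sample as open. With a Kd near 2 µM, 1 mM maltose gives over 99% occupancy and will define the closed state.

Calculation. Efficiency will be E = 1 − (F with acceptor/F without acceptor), after dividing that ratio by the corresponding control ratio. As routine confirmation of folding, we will check that the pairs respond in opposite directions, saturably and by roughly the predicted amounts.

Distances. We will average E = 1/[1 + (r/R₀)⁶] over a Gaussian and solve for its mean. We will assume a full width at half maximum of 8 Å, check 6–9 Å, and compare the results with crystal β-carbon distances.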